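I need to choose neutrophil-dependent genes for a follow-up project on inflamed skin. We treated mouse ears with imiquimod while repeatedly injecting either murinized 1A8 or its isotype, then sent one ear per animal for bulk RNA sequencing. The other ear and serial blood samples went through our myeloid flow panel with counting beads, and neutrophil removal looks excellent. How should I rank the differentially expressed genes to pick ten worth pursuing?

Count the monocytes in your flow files before ranking anything. Murinized 1A8 can increase them in blood and inflamed skin even when depletion is perfect. Their RNA could create apparent hits or replace transcripts lost with neutrophils, hiding good candidates.

Within live CD45+ CD11b+ events, select CD115-positive cells in blood and Ly6C-high cells in skin. Express them per microliter and per ear, then divide by the inflamed isotype values and attach confidence intervals. Confirm neutrophil loss without relying on Ly6G, which the treatment blocks.

If monocytes are convincingly stable, rank by effect size among genes passing your false discovery threshold. Wide intervals leave stability unknown.

If they increased, add a cohort given rat 1A8, with separate isotype controls. Before sequencing, verify that this less effective antibody substantially lowered ear neutrophils and left monocytes alone. Failing that, use genetic neutropenia with identical checks.

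Choose your ten from genes that respond alike under both regimens. Set aside those responding only to murinized antibody, because either deeper depletion or extra monocytes could explain them.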